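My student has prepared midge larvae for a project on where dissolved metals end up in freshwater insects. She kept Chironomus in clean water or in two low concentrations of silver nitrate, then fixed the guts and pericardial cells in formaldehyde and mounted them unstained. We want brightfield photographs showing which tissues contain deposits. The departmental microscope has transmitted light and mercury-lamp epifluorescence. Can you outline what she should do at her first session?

Silver deposits can change colour with light, so their visibility depends partly on how a slide has been illuminated. In fixed Drosophila garland cells, faint yellow inclusions become permanently brown after roughly 10 seconds of mercury light through a DAPI filter. Photographing straight away could therefore lead her to call a silver-containing tissue empty.

That observation is qualitative and may not carry over to midges, so she should try each tissue first. With the lamp warm, she can photograph a spare from a treated larva at 0, 5, 10, 20 and 40 seconds of accumulated UV and choose the time at which darkening levels off. Deposits that are dark from the outset will gain little.

If they do darken, every field must receive the chosen dose before its picture. She should focus in brightfield, time the DAPI exposure, then switch back and capture a focus stack. Objective, attenuation, field diaphragm and camera settings must stay constant, and exposed areas should not overlap. Clean-water larvae get identical treatment, to reveal any brown material unrelated to silver. She should report where deposits occur without converting darkness into concentration.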